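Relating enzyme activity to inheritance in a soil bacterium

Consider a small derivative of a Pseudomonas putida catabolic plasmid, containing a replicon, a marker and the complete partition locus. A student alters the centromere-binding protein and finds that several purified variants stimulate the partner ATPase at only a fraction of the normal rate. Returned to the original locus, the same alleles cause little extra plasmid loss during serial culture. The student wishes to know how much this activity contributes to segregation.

These measurements show what the natural arrangement tolerates, but they cannot show that partition is unimpaired. When the genes lie beside their centromere, in cis, substantially weakened proteins may still maintain the plasmid. Substituting a constitutive promoter need not expose them.

The informative addition is to supply the proteins in trans. In mini-F, this can enlarge effects of severalfold or less to hundreds of times or more. The reason is unsettled. Locally made protein may load more efficiently, but expression levels can also differ between layouts. Evidence beyond a few mini-F alleles is lacking, so the student must verify the effect by comparing both arrangements.

First, construct a test plasmid that keeps the centromere and lacks both partition genes and any killing system. Place the whole operon, in each allelic form, on a compatible low-copy vector that replicates in P. putida. Using wild type and empty vector, adjust expression until wild type gives full stability. Let stability guide this adjustment, since native protein levels may be insufficient.

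Next, propagate the strains with selection for the supply vector alone. Determine the fraction F carrying the test plasmid initially and after n generations. Loss per generation is

L = 1 − (Fₙ/F₀)^(1/n).

Unstable strains need early sampling, as 5% loss halves F in about fourteen generations. Present mutant-to-wild-type loss ratios with the partition-free rate, which is the upper limit, and plot loss against the biochemical deficit, meaning wild-type activity divided by mutant activity.

Before assigning a cause, establish that protein abundance and copy number are comparable and that DNA binding, partner binding and self-association remain intact. Fluorescently labelled plasmids provide another check, because clustering produces fewer, brighter foci at the same copy number.

Finally, publish both layouts. The trans assay ranks alleles without predicting natural loss, and neither layout defines a minimum cellular activity. Trans supply also bypasses faulty autoregulation and offers little when cis loss is already severe.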